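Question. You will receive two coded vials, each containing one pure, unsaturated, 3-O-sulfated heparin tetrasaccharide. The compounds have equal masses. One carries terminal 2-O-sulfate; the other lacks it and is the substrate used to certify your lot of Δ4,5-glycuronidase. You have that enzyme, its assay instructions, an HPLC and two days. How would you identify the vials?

Model answer. Digestion would reveal a structure only through a further reaction, and such tests can overlook atypical positives, much as a revived protease can cut proteins yet escape labelling by its usual probe. Many 3-O-sulfated tetrasaccharides resist glycuronidase despite a free 2-OH, and so are wrongly called 2-O-sulfated.

That error requires a free 2-OH compound that the enzyme cannot cut. Here the only such candidate with a free 2-OH is the enzyme's certified substrate, so ordinary digestion is decisive. Treat an aliquot from each vial under the certification conditions and compare with untreated aliquots by HPLC. Label the cleaved compound as having the free 2-OH, and the survivor as 2-O-sulfated.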